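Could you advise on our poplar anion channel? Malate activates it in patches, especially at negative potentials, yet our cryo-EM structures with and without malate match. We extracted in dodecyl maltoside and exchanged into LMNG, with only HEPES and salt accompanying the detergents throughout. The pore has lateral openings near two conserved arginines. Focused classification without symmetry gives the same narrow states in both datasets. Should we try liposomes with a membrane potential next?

Your buffers never contained cholesteryl hemisuccinate. When that additive is present, its sterol can lodge in lateral openings while its succinate occupies the malate site, making both samples look alike. That would call for repurification, but you have none to remove, and you have already searched for hidden pore states.

So go ahead. Reconstitute into liposomes and image with and without malate, both at zero voltage and at an activating potential, to separate bilayer effects from voltage effects. Check channel orientation, and verify that the vesicles hold their potential until freezing.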